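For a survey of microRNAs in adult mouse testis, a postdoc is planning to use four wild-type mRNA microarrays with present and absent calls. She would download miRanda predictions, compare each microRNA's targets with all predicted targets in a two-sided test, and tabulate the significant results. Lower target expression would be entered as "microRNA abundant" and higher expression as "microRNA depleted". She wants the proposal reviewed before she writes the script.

The most important change is to remove the "depleted" category. In microarray profiles of mouse tissues, microRNAs with raised target sets are not detectably scarcer than those with unshifted sets. This doesn't establish equal abundance, but it leaves her label unsupported. The raised genes have long, GC-poor 3′ untranslated regions in mice, though whether gene properties explain the rise is an open question.

The other category has a sounder basis. Outside the heart, lowered targets in mouse tissues belong to more abundant microRNAs on average. She should script the search for them as follows.

1. Switch to TargetScan conserved seed predictions. In mouse brain, liver and skeletal muscle, they recover more known microRNAs than miRanda or RNAhybrid.
2. Discard genes not called present, and put the remaining signals on a log scale.
3. Merge microRNAs that share a seed, the segment used to recognize targets. Analyse only families with more than 50 expressed targets.
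4. Define the background as every expressed predicted target.
5. Ask whether each family's targets lie below that background, using both a one-sided Wilcoxon rank sum test and a one-sided Welch t-test. Count p < 0.1 as a pass.
6. For each family, divide the number of targets under the background median by the number over it. Pass the highest ratios, taking about as many families as each test passes.
7. Shortlist families that satisfy at least two of those three criteria.

The table should be headed "candidate active families". Its agreement with actual expression will be modest, it can include scarce microRNAs, and it cannot say which family member is responsible. Nor does omission imply absence, since the predictions miss a third or more of known microRNAs across mouse brain, liver and muscle.

She should run the revised screen and take the microRNAs that matter to her project on to RT-PCR in testis RNA.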